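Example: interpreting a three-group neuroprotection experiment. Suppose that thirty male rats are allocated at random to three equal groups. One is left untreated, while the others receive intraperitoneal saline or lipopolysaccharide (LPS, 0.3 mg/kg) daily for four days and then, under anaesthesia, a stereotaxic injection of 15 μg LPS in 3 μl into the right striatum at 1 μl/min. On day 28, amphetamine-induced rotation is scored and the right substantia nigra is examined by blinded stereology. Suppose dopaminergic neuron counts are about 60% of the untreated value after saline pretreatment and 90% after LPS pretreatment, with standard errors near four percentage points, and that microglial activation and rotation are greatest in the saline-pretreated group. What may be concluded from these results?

Your untreated rats escaped the anaesthetic, needle and injected fluid as well as the LPS, so some of the 40% deficit could reflect surgery. However, a slow 3 μl injection into the striatum, well away from the nigral cell bodies, should kill few of them. Both operated groups also had the same procedure and four intraperitoneal injections, so surgery, vehicle and handling do not explain the gap between them.

Systemic LPS does more than condition microglia, since it causes transient sickness, raises corticosterone and can alter drug clearance and temperature under anaesthesia. Those responses generally wane with repeated low doses, and an incidental anaesthetic difference would have to prevent about three quarters of the loss to explain your result, which is unlikely. Altered amphetamine handling should have resolved by day 28, and could not plausibly account for the cell counts. Systemic hormonal or immune changes may still be part of how the pretreatment works.

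If you identify neurons by tyrosine hydroxylase, inflammation can also suppress the marker in living cells. That could exaggerate the apparent death, although a deficit persisting for four weeks with matching rotation indicates lasting dopaminergic damage either way. Nissl or NeuN counts would distinguish cell loss from loss of phenotype.

You can conclude that repeated low-dose systemic LPS substantially protects the nigrostriatal system against a later striatal LPS challenge in male rats. The 30-point difference has a standard error of roughly six points, and amounts to preventing about three quarters of the deficit, with functional benefit supported by the rotation. The 90% value does not establish complete protection. Reduced microglial activation fits endotoxin tolerance, but showing that microglia mediate the effect would require manipulating them, because less neuronal injury would itself produce less activation.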